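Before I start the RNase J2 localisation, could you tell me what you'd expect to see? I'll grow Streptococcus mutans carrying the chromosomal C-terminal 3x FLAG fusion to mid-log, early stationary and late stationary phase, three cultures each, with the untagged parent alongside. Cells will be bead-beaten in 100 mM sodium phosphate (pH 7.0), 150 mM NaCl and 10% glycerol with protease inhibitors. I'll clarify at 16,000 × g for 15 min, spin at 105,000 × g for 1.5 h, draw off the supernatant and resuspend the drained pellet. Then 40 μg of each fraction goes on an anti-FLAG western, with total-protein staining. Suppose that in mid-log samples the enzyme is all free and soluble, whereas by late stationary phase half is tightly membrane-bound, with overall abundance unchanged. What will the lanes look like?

Could the spin blur the compartments? Ninety minutes at 105,000 × g pellets membranes well, while free enzyme sediments slowly and a drained pellet retains little liquid. Carryover should be minor and similar across phases, so it couldn't mimic half the enzyme moving. Equal protein loading does enrich the pellet, which holds a minority of total protein.

Expect a strong mid-log supernatant band at roughly 65 kDa, with a faint or absent pellet band. By late stationary phase, the supernatant band should roughly halve, and the pellet band should be strong, probably several times darker than its paired supernatant. Early stationary may be intermediate, and the untagged parent should lack the band.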